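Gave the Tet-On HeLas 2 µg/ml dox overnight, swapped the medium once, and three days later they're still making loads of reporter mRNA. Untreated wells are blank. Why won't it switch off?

Most likely the doxycycline is still there. It lingers in cells and sticks to matrix and plastic, then leaches back into fresh medium. Many Tet-On lines respond to around 10 ng/ml, so even 1% carryover from 2 µg/ml can keep them on. Your blank untreated wells argue against a leaky promoter or tetracycline in the serum.

Titrate from 1 to 1,000 ng/ml and use the lowest dose that gives enough reporter, often 10 to 100 ng/ml with the newer transactivators. To switch off, rinse three times with warm PBS, trypsinise, wash the pellet and replate in a new dish. Rinse and change the medium again after three to four hours and the next morning, to remove what has leached out. Take RNA at 0, 8, 24 and 48 hours, expecting the protein to lag behind.

The quickest check is to put filtered medium from your day three wells onto uninduced cells overnight, alongside fresh medium and a dox control. If it induces them, you have carryover, although a negative result doesn't exclude dox held inside the cells.

If transcript persists after a low dose and replating, it may simply be very stable. Follow its decay over several hours in 5 µg/ml actinomycin D, and if it barely falls, consider adding an AU-rich destabilising element to the 3′ UTR.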